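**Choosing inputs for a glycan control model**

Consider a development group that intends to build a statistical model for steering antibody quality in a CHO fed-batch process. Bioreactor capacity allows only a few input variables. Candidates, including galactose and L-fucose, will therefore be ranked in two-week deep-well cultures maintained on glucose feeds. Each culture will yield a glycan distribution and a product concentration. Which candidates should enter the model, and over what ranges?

A variable discarded during screening never reaches the model, so the screen must give each candidate a fair chance. The conventional test is a bolus on top of the full glucose feed. Galactose and fucose can rank as nearly inert in that test, yet act when they replace a substantial share of the glucose. At high replacement in plates, expect galactose to raise galactosylation, and fucose to lower complex afucosylation, by around a quarter of the control value.

The explanation is unsettled. The ratio of test sugar to glucose may matter, or replacement may just supply more sugar, sooner and more frequently. The contrast also rests on indirect evidence from one line, and results differ among laboratories. Each group should check its own cells as follows.

First, lay out a single replicated run containing glucose alone, the usual bolus and replacement. For a normal glucose dose S and a replaced fraction f, every sugar feed contains:

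test sugar = f × S

glucose = (1 − f) × S

State whether amounts are masses or moles. Begin on day 4 or day 7, and descend in twofold steps from 83.3% galactose or 66.6% fucose. These levels are effective but are not known optima. To learn whether lowering glucose itself matters, also give the replacement dose and schedule over full glucose.

Second, follow viability, osmolality and residual glucose. Try a lower fraction if glucose is depleted.

Third, calculate the responses. Because fucose also reduces high-mannose glycans, subtract these from total afucosylated glycans before normalizing to controls. Include titer, since high fucose sacrifices about a fifth of the product in bioreactors.

Fourth, confirm hits in bioreactors with the production line. Retain intermediate fucose levels, as the response may peak there.

Finally, choose the inputs. A sugar that works as a bolus enters as a bolus dose. One that works only by replacement enters as a fraction, ranged around the lowest useful level with acceptable titer. Exclude either sugar as inactive only when no regimen works.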